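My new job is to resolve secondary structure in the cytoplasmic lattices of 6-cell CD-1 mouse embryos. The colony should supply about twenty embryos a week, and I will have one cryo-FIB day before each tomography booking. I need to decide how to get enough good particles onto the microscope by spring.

Freezing whole embryos would tie me to manual milling. Separated blastomeres offer more lamellae per embryo and stronger contrast, and they vitrify at about a third of the usual 7.5% each of DMSO and ethylene glycol. Less cryoprotectant is a likely reason for that contrast, though hardware and milling might explain much of it.

I'll remove the zona, trypsinize briefly and pipette the cells apart. After 3 minutes at 1.75% each and 3 at 2.33% each in KSOM, I'll plunge them well spaced, within about 10 minutes of starting dissociation, and mill automatically.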